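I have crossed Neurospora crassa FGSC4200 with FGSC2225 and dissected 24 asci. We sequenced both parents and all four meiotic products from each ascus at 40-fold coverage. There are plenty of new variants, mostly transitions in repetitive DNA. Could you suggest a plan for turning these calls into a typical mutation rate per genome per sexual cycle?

Those transitions arise through repeat-induced point mutation (RIP) while the parental nuclei are still separate, so one active parent can supply nearly all of them. FGSC2225 is largely RIP-deficient even with a proficient mate, and pooling would roughly halve your answer.

Assign each 2:2 mutation to a parent by flanking markers, counting it once. Divide each parent's detection-corrected total by 24. If FGSC4200 shows clustered transitions in repeats, report its rate without halving. List FGSC2225 separately, checking for residual activity, which remains uncertain. Add other proficient crosses before calling the rate typical.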